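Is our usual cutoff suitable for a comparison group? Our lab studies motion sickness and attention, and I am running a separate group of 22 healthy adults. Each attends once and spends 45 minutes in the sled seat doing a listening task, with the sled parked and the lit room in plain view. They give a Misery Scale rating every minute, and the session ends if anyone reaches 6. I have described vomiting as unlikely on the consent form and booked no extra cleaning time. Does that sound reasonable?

Yes, that is reasonable for this group.

A cutoff of 6 causes trouble when people are exposed to sustained provocative motion. Most of them may then reach mild nausea, and some progress to retching or vomiting within seconds, before an operator can usefully respond. Such experiments have to stop before nausea or prepare for vomiting as a normal occurrence.

Your sled is parked, and your volunteers are looking at a stationary room. With neither physical motion nor a moving scene, there is nothing to drive that escalation. Borrowing vomiting rates from moving sessions would overstate the risk and mislead the people signing your form.

Keep the wording and the timetable as they are. Take a baseline rating, collect the scores each minute as planned, and retain the cutoff as an ordinary welfare rule in case someone happens to feel ill. Let anyone leave on request. You may see a few low scores from tiredness or a headache, and you should record them as given, since that background is what a comparison group measures.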